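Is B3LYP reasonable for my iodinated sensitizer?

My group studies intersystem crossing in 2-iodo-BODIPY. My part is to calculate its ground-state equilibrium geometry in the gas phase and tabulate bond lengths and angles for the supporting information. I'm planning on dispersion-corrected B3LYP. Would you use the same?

Yes. B3LYP's trouble with this dye arises in excited-state work, where it puts the iodine-to-ring (n,π*) states over 1 eV too low and so misplaces states with strong spin–orbit coupling. You are calculating a ground-state geometry, and those excitation energies play no part in it. Dispersion-corrected B3LYP is the normal choice for that job. Optimize with the dhf-TZVP basis and an iodine pseudopotential, then put the bond lengths and angles from the converged structure into your table.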